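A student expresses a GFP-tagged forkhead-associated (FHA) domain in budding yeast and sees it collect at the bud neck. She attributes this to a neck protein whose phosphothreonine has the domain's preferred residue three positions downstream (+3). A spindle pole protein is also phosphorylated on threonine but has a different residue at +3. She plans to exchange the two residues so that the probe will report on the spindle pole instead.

**1. Should she expect the probe to move?**

She cannot count on it. Preferences measured on peptides leave out any second surface that the domain touches on a whole protein. The neck protein may keep the probe while the pole protein gains nothing. The exchange is informative only if both edited proteins remain phosphorylated.

**2. How can she find what holds the probe?**

She should first confirm the target by changing each candidate threonine to alanine. Next she should model the domain with both complete phosphoproteins, comparing interfaces and predicted aligned errors for contacts unique to the target, especially beyond the motif. She should then mutate a candidate contact on the target, on the probe, and on both. Weaker recruitment from either side supports the contact, provided phosphorylation and probe levels are unchanged and no aggregates form. Evidence for such contacts is limited and comes from bacteria, so yeast needs its own test.

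**3. What else could favor the neck?**

That protein might supply most of the accessible phosphothreonine. She should suspect this if FHA domains with different preferences all follow it.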